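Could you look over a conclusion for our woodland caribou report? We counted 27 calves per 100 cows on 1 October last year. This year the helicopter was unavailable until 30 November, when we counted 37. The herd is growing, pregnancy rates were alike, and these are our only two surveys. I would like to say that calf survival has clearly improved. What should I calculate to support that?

First test whether the delay could explain the gain. Later counts can give higher ratios despite continuing deaths, perhaps because cows with calves enter easily spotted groups last. Lacking local history, subtract several plausible timing effects from 37: for two months, try zero, 10 and 20 calves per 100 cows, plus a slightly negative value. These scenarios rest on limited regional evidence, and the larger ones suit growing herds. Your gain can vanish even before including sampling error, so report that improvement is unproven. Flying both early and late next autumn would help check the effect locally.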